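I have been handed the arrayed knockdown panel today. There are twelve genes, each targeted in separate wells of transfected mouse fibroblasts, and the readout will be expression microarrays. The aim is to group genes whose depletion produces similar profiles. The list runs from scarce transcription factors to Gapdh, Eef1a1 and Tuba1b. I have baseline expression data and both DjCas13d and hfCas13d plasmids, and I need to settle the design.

The usual approach would be to take the best silencer that passes RNA quality control, but that check misses damage to messenger RNAs. Abundant targets activate lots of Cas13d, which cuts bystanders, and DjCas13d can disturb hundreds of genes with normal-looking rRNA. Arrays will record that just as sequencing would. My three housekeeping genes might cluster together merely through a shared artifact, which inactive non-targeting controls would never reveal.

So I will sort the targets by baseline abundance and flag the top 5%, remembering that this is no proven boundary. Those need hfCas13d, which should knock down comparably with far less distortion. The scarce ones could probably take either enzyme, but using hfCas13d throughout keeps the profiles comparable. Weak knockdowns will get new guides.

Not every lab sees the same ranking, so I will first add an untargeted fluorescent reporter and calculate each enzyme's targeting to non-targeting signal ratio at 48 hours. Repeated values below one would worry me, though normal values prove little. I will verify interesting clusters with siRNA.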